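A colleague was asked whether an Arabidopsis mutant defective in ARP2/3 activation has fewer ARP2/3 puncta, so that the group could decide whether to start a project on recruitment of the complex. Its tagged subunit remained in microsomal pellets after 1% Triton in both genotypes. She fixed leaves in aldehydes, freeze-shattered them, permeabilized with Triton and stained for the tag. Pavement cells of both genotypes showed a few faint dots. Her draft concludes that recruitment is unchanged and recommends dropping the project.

Calling the genotypes alike could mean comparing two sets of cells that have both lost most of their antigen. Detergent can strip ARP2/3 from aldehyde-fixed leaves however firmly it holds to microsomes.

The decision should wait for a repeat using the crosslinker MBS. Give fresh leaves 20 minutes in 400 µM MBS without aldehydes, then an hour in 200 µM MBS plus 2% formaldehyde and 0.5% glutaraldehyde. Make both solutions just before use in PIPES-EGTA-magnesium buffer at pH 6.9 with 0.05% Triton. The shattered tissue can then withstand 0.1% Triton. A repeat that only substitutes saponin has no demonstrated basis.

How much is lost without MBS is unknown, so she should image treated, untreated and untagged samples identically. An actin co-stain will show which cells admitted antibody. It also needs inspection in its own right, because actin can be poorly preserved in activation mutants. Counts are comparable only if preservation is comparable. Even then, equal counts would not imply equal nucleation, since puncta persist when activation is disrupted.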